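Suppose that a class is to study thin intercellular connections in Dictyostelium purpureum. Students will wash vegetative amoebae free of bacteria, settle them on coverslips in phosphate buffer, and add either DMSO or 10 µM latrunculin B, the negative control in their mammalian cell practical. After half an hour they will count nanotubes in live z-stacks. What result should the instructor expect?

The tempting prediction runs that tubes contain actin, the drug disrupts actin, and so the tubes will go. It assumes that a component found in a structure is indispensable to it in every species. Where a second support is available, that inference can fail even though the inhibitor acts exactly as advertised.

It does fail in the related D. discoideum. In HL5 medium, this dose of latrunculin B raises tube numbers about 25-fold, and tubes also form in 5 µM latrunculin A. Microtubules may be the second support, although that is not established. With a different species and a different medium, the instructor cannot count on the same increase, but has good reason to suspect that the negative control will match or exceed the vehicle. Students could then dismiss real nanotubes as debris or some other kind of strand because they resist the drug.

A rehearsal will settle the matter. To the two planned dishes, add one with 50 µM cytochalasin D and one with both drugs, bringing all four to the same DMSO concentration. In D. discoideum, cytochalasin D at this dose leaves no detectable tubes even when latrunculin B is present. Count about 1,000 live cells per condition, using brightfield because actin labels turn patchy. If latrunculin gives abundant tubes and both cytochalasin dishes have essentially none, give the class cytochalasin D as its negative control. If tubes persist, adjust the dose or timing and count again.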